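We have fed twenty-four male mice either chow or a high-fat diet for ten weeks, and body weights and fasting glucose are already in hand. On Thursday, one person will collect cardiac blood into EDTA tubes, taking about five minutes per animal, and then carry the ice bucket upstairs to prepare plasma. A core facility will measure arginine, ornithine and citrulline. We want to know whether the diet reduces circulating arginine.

Start with what the instrument sees. Arginase converts one arginine molecule into one ornithine and one urea, and it can keep working after the draw. If it converts x µM, then:

Measured arginine = circulating arginine − x.

Measured ornithine = circulating ornithine + x.

Your first tube would wait about two hours. Even on ice, that can take arginine from around 100 µM to below 20 µM and push ornithine above 150 µM, whereas diet might lower arginine by only a quarter. EDTA and a clean draw do not ensure protection. The evidence is preliminary, with arginase the likely cause and the frequency unknown.

Because x varies between tubes, no fixed correction removes it. Because liver injury raises plasma arginase, even equal waits could bias the diet groups unequally. You therefore have to keep x small by removing the wait.

1. Put the centrifuge beside the collection station, and stagger the mice or recruit a second operator.
2. Draw into EDTA and spin each tube immediately.
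3. Remove the plasma, quick-freeze it and store it at −80°C, recording the time from draw to freezing.
4. Have the core deproteinize promptly on thawing, since plasma also contains arginase.
5. If a delay is unavoidable, first split blood from several mice per diet between immediate separation and the longest hold. Accept the hold only if its effect is small beside the diet difference you seek.

The equations also supply a check, because x cancels when you add them. Before averaging, look for very low arginine and high ornithine with an ordinary sum. Calculate arginine/(ornithine + citrulline), expecting roughly 0.8 on chow and perhaps 0.5 on high fat. Conversion can drive it below 0.1. Alanine aminotransferase and arginase activity help flag risk, although normal values do not prove preservation. Validate any held samples against promptly processed ones before reporting, or collect again.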